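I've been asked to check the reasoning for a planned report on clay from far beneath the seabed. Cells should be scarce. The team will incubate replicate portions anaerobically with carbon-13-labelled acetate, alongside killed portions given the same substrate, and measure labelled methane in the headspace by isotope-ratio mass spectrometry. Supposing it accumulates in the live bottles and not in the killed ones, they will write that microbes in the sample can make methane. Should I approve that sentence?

The evidence here would be label moving from acetate into methane, and only in bottles containing living cells. That is a direct measurement of activity.

Methanogens in deep, sparsely populated sediment do make me pause. When such a claim comes from 16S reads, I have to remember that methanogen sequences also show up in extraction blanks, and that a contaminant list lets through whatever it doesn't name. In that case I'd want blanks sequenced with matching reagent lots and primers that detect archaea before accepting anything as resident.

But this team will extract no DNA and filter no taxon table. Stray DNA cannot turn acetate into methane. The label ties the gas to the supplied substrate, and the killed bottles test whether it forms without life. Their sentence also stays within the evidence, since it says what microbes in the sample can do and gives no rate for the seabed.

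Sequencing blanks have no part to play in this argument. If the live and killed bottles differ as supposed, I'll approve the sentence as written.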